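A larger share of support cells among the labelled cells of an injured newborn rat's brain sounds like more support cells. It needn't be. Fewer cells carry the label on the injured side, probably because injury kills those that would take it up, and a shrinking total can enlarge a share.

Protein screens can err the other way. Light signalling that two proteins bind is divided by a measure of their abundance, to allow for background glow. When that measure climbs faster than the glow does, plentiful proteins are unfairly marked down.

Each time, an apparent discovery originates below the fraction line.

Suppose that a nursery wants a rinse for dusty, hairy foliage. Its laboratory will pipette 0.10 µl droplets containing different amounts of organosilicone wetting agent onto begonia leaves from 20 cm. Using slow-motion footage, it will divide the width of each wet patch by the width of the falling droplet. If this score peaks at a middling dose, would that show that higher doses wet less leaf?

The wet patch corresponds to the support cells or the binding signal, while the falling droplet corresponds to the total or the abundance. Should droplets grow with dose, the score could turn downward while the patches keep widening, and the nursery would choose a false optimum.

Equal volumes of liquid can make unequal droplets, because pipetted wetting agents sometimes enclose air. The evidence is slim, but bubbles seem commoner in stronger mixtures. By geometry, a droplet that is half air loses about a fifth of its score for the same patch.

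The peak alone therefore settles nothing. The laboratory should examine its footage for bubbles and rank the rinses by the area that equal volumes wet, measured from above at the same time after settling. Any width used for division should come from the liquid volume, which for 0.10 µl means 0.576 mm.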